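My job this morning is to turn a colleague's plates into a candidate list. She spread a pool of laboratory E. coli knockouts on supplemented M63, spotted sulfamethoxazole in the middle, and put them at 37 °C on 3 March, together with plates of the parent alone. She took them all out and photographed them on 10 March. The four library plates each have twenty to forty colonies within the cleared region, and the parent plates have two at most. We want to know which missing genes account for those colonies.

Cells that resist a drug can still be partly inhibited inside its zone, so their colonies may lag well behind the lawn. With sulfonamides the lag is long enough that a two-day reading can miss real mutants, and about a week is needed. These plates ran from 3 to 10 March, which is seven days. They have had their time, and I can score them as they stand.

The parent plates spent the same week in the incubator and are nearly clean, so spontaneous mutation and fading drug are unlikely to explain most of the library colonies.

No plate has more than about 48 colonies, so I will pick them all and identify the deletions by sequencing. A gene goes on my list if at least two separate colonies carry its deletion. I will then mix each candidate 1:500 with the parent, repeat her assay with the same incubation, and test four colonies from the zone, taking three or four recoveries as confirmation. The list may omit very weak effects and cannot cover essential genes. Picking starts today.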